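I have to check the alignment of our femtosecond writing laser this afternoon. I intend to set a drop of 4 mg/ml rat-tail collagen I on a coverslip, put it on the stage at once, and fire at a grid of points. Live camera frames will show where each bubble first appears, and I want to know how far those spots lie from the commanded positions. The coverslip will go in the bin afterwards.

Newly set collagen makes me pause, because cell-sized channels written in it close as their bubbles collapse. If I were making something to perfuse or seed, I would give the gel 24 hours first. Today, though, my whole measurement is the position at which a bubble appears, and nothing has to remain open after that frame. An extra day would buy me nothing. I will use the drop as soon as it sets, record the grid, and adjust the alignment until the bubbles land on their targets.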